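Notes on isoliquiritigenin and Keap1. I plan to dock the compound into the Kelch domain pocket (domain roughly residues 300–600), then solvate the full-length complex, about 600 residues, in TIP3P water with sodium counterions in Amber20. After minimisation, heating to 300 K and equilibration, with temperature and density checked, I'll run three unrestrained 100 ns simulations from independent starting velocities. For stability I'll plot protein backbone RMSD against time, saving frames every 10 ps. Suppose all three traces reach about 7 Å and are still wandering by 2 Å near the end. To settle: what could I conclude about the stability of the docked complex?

A backbone RMSD of 7 Å would be alarming for a single compact domain, but this trace covers the whole protein. About half of the residues lie outside the Kelch domain, in the N-terminal tail, BTB domain and intervening region. Could their movement alone produce it? The tail is flexible, the domains can shift relative to one another, and a single chain lacks its usual BTB dimer partner. As a rough estimate, a 20° hinge swing moves residues 40 Å from the pivot by 14 Å. Motion on that scale could readily give 7 Å overall, with continued wandering, while the pocket stays intact.

The trace also contains no ligand atoms. The Kelch propeller is fairly rigid, so isoliquiritigenin could stay put, flip over or leave altogether with almost no effect on the plot. Agreement among three runs doesn't help, because all three use the same uninformative measure.

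I can get what I need from the saved frames. I'll align them on the Kelch backbone alone and calculate that domain's RMSD, then calculate ligand heavy-atom RMSD in the same alignment without refitting. I'll also follow the ligand's distance from the pocket and the persistence of its docked contacts, and check interdomain angles and per-residue fluctuations to locate the large motion.

A Kelch domain within roughly 1–2 Å, with the ligand within about 2–3 Å and keeping its contacts in all three runs, would support a pose that persists for 100 ns, though it would not establish affinity. Ligand drift with lost contacts would count against the pose.

From the 7 Å traces alone, I can conclude only that the full-length model moves far from its starting structure and remains mobile. They do not tell me whether the docked complex is stable or unstable.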